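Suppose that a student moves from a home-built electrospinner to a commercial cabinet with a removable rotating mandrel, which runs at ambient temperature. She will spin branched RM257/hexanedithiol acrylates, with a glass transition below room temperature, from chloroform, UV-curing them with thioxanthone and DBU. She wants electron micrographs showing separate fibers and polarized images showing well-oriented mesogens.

**How do these images arise?** They record the fiber shape and mesogen order left after collection, curing and washing, so they reflect conditions at the mandrel.

**What should she change?** She should warm its surface to around 50 °C with an infrared lamp. Ambient collection gives poorer shape and order in this chemistry.

**How should she settle the setting?** She should spin one solution heated and unheated, otherwise identically, wash both mats in dichloromethane, and compare both kinds of image. She should keep that temperature unless heating does worse, and then reduce it.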